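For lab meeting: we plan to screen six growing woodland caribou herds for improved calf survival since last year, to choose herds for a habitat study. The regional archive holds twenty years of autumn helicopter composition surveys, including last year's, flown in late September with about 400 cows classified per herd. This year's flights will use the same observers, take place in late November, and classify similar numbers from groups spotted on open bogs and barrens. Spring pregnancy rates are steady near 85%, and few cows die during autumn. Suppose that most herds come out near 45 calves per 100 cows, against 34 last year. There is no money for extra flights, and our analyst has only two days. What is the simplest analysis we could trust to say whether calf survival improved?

Can I simply compare 45 with 34? Treating animals as independent, the standard error of the difference is √[(0.45 × 1.45 + 0.34 × 1.34)/400] = 0.053. The gain of 0.45 − 0.34 = 0.11 is borderline for one herd, especially with animals clustered in groups. Agreement across herds helps against noise, but not against a shared bias.

Could births, cow deaths or observers explain it? Steady pregnancy, low autumn cow mortality and unchanged observers make those unlikely.

Doesn't flying later make the comparison conservative, since calves keep dying? Only if the visible animals represent the herd equally well in both months. Late September is around the rut, when caribou gather and mix in the open. By late November those groups have broken up, and cows with and without calves may use open ground differently. Larger calves are also harder to distinguish from yearlings. I cannot establish the size or direction of these effects, but they could raise all six ratios without better survival.

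Can I check without flying? Probably, if survey dates varied over the twenty archived years. A ratio that tends to rise through autumn would expose an observation effect, because no calves are born then.

What would I do in two days? I would fit one quasibinomial regression to the archived calf and cow counts, with herd, a smooth year trend and survey date as predictors. I would then adjust each herd's change to a common date, carrying through the uncertainty, and call it improved only if its interval excludes zero. My one precaution is to confirm first that the archive includes late surveys not confined to particular herds or eras. Otherwise, I would report that timing and survival cannot be separated.

How sure am I? I am confident that the raw rise is insufficient evidence, and tentatively expect fewer herds to show convincing improvement after adjustment.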